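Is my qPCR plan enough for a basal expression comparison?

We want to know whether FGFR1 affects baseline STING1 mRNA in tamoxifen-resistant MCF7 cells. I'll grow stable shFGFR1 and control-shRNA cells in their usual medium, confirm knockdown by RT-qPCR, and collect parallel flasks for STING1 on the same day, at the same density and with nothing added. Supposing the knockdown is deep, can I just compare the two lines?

Best answer: Yes. Your validation describes the cells in the very state in which you will collect them.

The case that needs more care is one where a stimulus comes between validation and harvest. Give FGFR1-silenced, tamoxifen-resistant MCF7 cells 24 hours of transfected poly(dA:dT), and their FGFR1 mRNA recovers completely, even though the control line's level doesn't move. In tamoxifen-resistant T47D the recovery is partial. Someone doing that experiment has to measure FGFR1 in the stimulated RNA, and can't draw a conclusion from a null result if the transcript is back.

Your flasks get no such treatment. They share their medium, density and harvest day with the cultures used to confirm silencing, so whatever drives that recovery has no bearing on your comparison.

Collect independent biological replicates, normalize STING1 to a stable reference gene, and express the knockdown line relative to the control line with a confidence interval. Report the result as the effect of the hairpin on basal STING1 mRNA, and use your resting validation as the evidence of knockdown.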